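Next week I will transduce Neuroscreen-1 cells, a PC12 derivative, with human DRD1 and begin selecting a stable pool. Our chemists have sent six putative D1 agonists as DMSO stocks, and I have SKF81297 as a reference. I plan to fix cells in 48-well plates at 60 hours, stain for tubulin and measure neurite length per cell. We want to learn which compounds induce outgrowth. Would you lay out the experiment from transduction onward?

Have haloperidol and reserpine ready before you transduce. PC12-derived cells store and release dopamine, and with D1 installed they extend neurites without any added agonist. Selection will not cure this, and a plain comparison with DMSO could make active compounds look inactive.

1. From transduction onward, block D1 with 10 µM haloperidol, a concentration high enough to overcome its preference for D2. Culture on collagen I in RPMI containing glutamine, 10% horse serum and 5% fetal bovine serum.
2. Once the pool is established, try several wash counts, with and without reserpine pretreatment. Adopt whichever combines healthy cells, little background and a strong reference response.
3. Leave haloperidol in when you seed the 48-well plates.
4. Remove it by thorough washing the following day, or your compounds will seem weaker than they are.
5. Feed with 10 µM reserpine to stop vesicular uptake and deplete dopamine. DMSO wells and compound wells both need it until fixation, because washed cells otherwise start extending again.
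6. Add your compounds, matching DMSO across wells. Use 10 µM SKF81297 as the reference, and expect neurites from it within two days.
7. Fix at 60 hours. For each compound, take length per cell under reserpine and subtract the reserpine-plus-DMSO value.

Alongside, compare untreated parental and D1 cells to size your background. It should fall with either 10 µM reserpine or 10 µM SCH-23390 alone. A fall with only the antagonist points to remaining dopamine or ligand-independent receptor activity. Rescue by SKF81297 argues against toxicity, and should be sensitive to the MEK inhibitor U0126 (10 µM) while resisting the PKA inhibitor H89 (30 µM).

Self-stimulation has been deduced from pharmacology in one engineered line, without measuring dopamine in the medium. Take these doses as starting values, and validate further before ranking your six compounds by potency.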